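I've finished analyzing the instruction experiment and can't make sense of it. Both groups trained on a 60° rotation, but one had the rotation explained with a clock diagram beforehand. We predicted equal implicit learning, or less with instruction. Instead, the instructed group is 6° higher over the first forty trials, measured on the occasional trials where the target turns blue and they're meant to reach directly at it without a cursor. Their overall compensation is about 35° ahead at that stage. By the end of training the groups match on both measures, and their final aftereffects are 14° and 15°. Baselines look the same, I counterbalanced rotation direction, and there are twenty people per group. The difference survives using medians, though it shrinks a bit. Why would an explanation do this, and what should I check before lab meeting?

Most likely, instructed participants sometimes keep aiming on blue trials. With a 35° lead, carrying over about a sixth gives 6°, and that gap would close as aiming converges. The matching aftereffects suggest similar final implicit learning.

1. Plot individual early probes. Lapses should form a second cluster near that person's training angle, possibly with short reaction times. Compare groups without those trials as a sensitivity analysis.
2. If the whole distribution shifts, suspect partial aiming or a use-dependent pull toward recent reaches. Both could survive medians, so check whether probes track the preceding reach directions.
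3. Faster implicit learning remains possible, but these probes can't establish it.

At lab meeting, call it an early probe difference that may reflect aiming. To test it without switching, have two new groups report their aim before every reach, and compare hand angle minus aim. Keep reporting identical, since it can encourage aiming, and retain the final aftereffect block.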